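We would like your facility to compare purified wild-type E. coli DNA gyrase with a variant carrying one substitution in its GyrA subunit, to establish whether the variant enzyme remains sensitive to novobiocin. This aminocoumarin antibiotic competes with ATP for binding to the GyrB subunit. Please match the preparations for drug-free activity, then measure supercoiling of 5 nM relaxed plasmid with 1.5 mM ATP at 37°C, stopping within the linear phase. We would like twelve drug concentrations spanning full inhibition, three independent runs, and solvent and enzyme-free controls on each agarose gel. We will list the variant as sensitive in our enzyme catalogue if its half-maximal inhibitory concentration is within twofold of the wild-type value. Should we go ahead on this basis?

Matching the preparations by activity means they may contain different amounts of protein. If the variant is less active, more of it goes into the tube, bringing extra GyrB that could soak up novobiocin and imitate resistance. The size of that effect depends on how the binding sites compare with the inhibitory concentration. Novobiocin binds at roughly ten nanomolar, and competition from 1.5 mM ATP, several times its Michaelis constant, should push half-inhibition to many tens of nanomolar or more. Linear supercoiling of 5 nM plasmid normally needs only around a nanomolar of enzyme. Since depletion adds about half the site concentration to the midpoint, even severalfold more variant would fall well short of doubling it.

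Next I consider ATP itself. GyrA does not form the drug pocket, but DNA handling is coupled to ATP turnover, so a substitution could alter the apparent affinity for ATP and move the inhibition curve. That would matter if the aim were an intrinsic binding constant. Here the claim is functional sensitivity, and both enzymes face the same, roughly physiological ATP concentration, so such a shift would be a legitimate part of the answer.

The readout could mislead if one reaction ran to completion, because spare capacity would hide partial inhibition. Stopping both within the linear phase removes that concern. Solvent controls define full activity, and enzyme-free lanes define the starting substrate on each gel, so neither the vehicle nor differences in staining should favour one enzyme.

That leaves whether twofold is resolvable. Twelve concentrations across three or four orders of magnitude give steps of about twofold, and fitting the whole curve locates the midpoint more finely than one step. Three independent runs should ordinarily distinguish an unchanged value from a meaningful shift.

I am confident that this comparison suits the catalogue claim, and I expect the variant to remain sensitive, given that its GyrB is unchanged. We should go ahead on the basis you propose.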